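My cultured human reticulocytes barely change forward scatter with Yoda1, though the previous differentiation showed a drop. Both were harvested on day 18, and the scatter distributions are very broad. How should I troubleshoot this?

My best bet is a different mix of cells. Day 18 cultures vary in enucleation and maturity, and erythroblasts, free nuclei and dying cells can bury a shift in forward scatter, which is a poor measure of volume anyway.

1. Check the population first. Compare cytospins or existing flow files from both harvests. Then stain with Hoechst, CD235a, CD71 and a viability dye, and compare median scatter in live, enucleated singlets with similar CD71 levels.

2. Make sure the cells can shrink. Wash into HEPES-buffered saline with glucose, 1 to 2 mM calcium and about 5 mM potassium, since medium proteins can bind Yoda1. Try a fresh aliquot at 1, 5 and 15 µM against matched DMSO, reading at baseline, 10 and 30 minutes. Include donor red cells, and 1 µM A23187 as a shrinkage control.

3. If the gated cells still don't respond, load with Fluo-4 and record while adding Yoda1.

If donor cells respond to A23187 but not Yoda1, suspect the stock. If they respond to both but reticulocytes respond only to A23187, with little Yoda1 calcium signal, suspect lower PIEZO1 activity in this culture. A calcium rise without a scatter change points to weak Gardos channel activity or the readout itself. In that case, purify the reticulocytes through a leukoreduction filter and measure volume by impedance.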